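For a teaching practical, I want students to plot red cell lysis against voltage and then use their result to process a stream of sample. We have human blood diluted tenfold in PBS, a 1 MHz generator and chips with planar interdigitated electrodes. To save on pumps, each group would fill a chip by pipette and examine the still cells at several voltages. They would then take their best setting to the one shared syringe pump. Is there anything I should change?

Still red cells can settle on the centres of planar electrodes and remain unlysed at settings that visibly lyse flowing cells. There is little evidence on this so far, but your students could get flat plots from perfectly good chips. A still sample also cannot show them that faster flow needs more voltage.

Have them take turns on the pump, as each run is short. They should see intact cells exit for 10 seconds with the generator off, then switch on and film the inlet and outlet together. Clearing means that cells keep arriving but stop leaving, which can take about 20 seconds. A calibrated outlet sensor should stay well below 55 °C, where heat alone causes lysis. They should then switch off, watch the cells return and let the chip cool. Counting effluent cells, with a power-off flush, separates lysis from trapping.

One group could test the still method against a flowing run, with fresh sample and equal time, voltage and starting temperature. Make the assignment a plot of clearing voltage against flow speed, and have students choose their setting from it.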